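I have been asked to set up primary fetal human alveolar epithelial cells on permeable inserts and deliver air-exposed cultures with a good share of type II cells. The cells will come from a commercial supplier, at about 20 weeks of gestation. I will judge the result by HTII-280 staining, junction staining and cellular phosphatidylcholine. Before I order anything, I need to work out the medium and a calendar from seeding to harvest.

The date that matters most is the airlift. My instinct is to lift when the monolayer closes, around day 3, but the type II population is still forming then. HTII-280+ cells accumulate after confluence and become more numerous under medium than under air, so lifting that early would probably leave me fewer. Submerged, they reach about a tenth of the cells at days 7–14, peak around day 14 and then decline. That gives me both a reason to wait and a deadline.

Perhaps submersion helps type II cells divide, or perhaps apical supplements switch the marker on in immature cells. I would wait in either case, so here is my plan.

First, I will coat the inserts with growth factor-reduced Matrigel and seed 50,000–60,000 cells/cm².

Second, I will use alveolar epithelial cell medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide throughout. I cannot economize here, because submerged cells turn spindle-shaped within about five days without the supplements.

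Third, I will keep both chambers filled for 7–14 days, however finished the sheet looks. Since I want as many type II cells as I can get, I will take the full 14 and no more.

Fourth, I will remove the apical medium and feed from below for another 7–14 days. After a day-14 lift, the HTII-280+ population persists, junctions look better developed and cellular phosphatidylcholine rises. The extra days in culture may contribute, so my report will not credit air alone.

Finally, I will count HTII-280+ cells per area and per total nuclei, image the junctions and extract lipid from parallel inserts.

The advantage of waiting is established for one commercial source of cells of this age in this medium, so I will stay with that combination. I am booking the lift for day 14 and the harvest for days 21–28.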